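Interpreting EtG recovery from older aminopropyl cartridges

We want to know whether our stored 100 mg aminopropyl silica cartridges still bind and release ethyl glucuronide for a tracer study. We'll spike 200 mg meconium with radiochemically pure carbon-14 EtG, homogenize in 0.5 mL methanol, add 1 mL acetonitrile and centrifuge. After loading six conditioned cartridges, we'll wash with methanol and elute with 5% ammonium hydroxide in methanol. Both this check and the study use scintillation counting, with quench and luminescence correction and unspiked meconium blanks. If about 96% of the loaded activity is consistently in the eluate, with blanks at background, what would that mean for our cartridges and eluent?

A scintillation counter sees carbon-14 regardless of which molecule carries it, so start with whether those counts would still be EtG. Meconium can contain glucuronidase activity, but your tracer starts pure and is homogenized in methanol followed by acetonitrile, which strongly disfavors enzymatic hydrolysis. If the label is in the ethyl group, any liberated ethanol would leave in the load and wash. Even with a sugar label, extensive cleavage under those conditions is implausible, and this ether glucuronide tolerates brief exposure to ammonia.

Next comes whether the count rate tracks activity equally in the load and eluate. Meconium pigments quench, which could undercount the load and inflate recovery, while alkaline samples can produce chemiluminescence in cocktail. You correct for both effects, and your matrix blanks sit at background, so neither is a persuasive explanation for a consistent 96%.

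Could the sorbent be dead and the EtG simply passing through? Then most activity would emerge during loading and the methanol wash. A 100 mg bed holds only a small fraction of your roughly 1.5 mL load, so trapped liquid cannot carry nearly everything into the final fraction. Finding it there means that EtG was retained and then released, as expected when ammonia deprotonates the aminopropyl groups. High recovery could conceal some loss of spare capacity with age, but you are already challenging the beds with the bile acids and other competing anions from 200 mg of meconium. Whatever capacity remains is enough for that sample size.

Your denominator is loaded activity, so the figure says nothing about EtG left in the centrifuged pellet. That belongs to extraction efficiency and does not affect your question about the cartridges.

I would read that result across six cartridges, with high confidence, as showing that your stored stock still binds EtG from this extract and that 5% ammonium hydroxide in methanol releases it almost quantitatively. Use both for the tracer study as described.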